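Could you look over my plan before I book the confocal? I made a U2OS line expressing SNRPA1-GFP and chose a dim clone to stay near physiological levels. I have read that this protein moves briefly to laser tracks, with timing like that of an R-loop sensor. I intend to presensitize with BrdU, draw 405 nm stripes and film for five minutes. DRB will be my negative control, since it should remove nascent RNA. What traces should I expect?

A stripe needs available protein as well as binding sites. Until those sites saturate, enrichment scales roughly with site abundance × affinity × free fraction. In your dim clone, most SNRPA1 is probably engaged in splicing, and DRB can release it. Expect a nearly flat untreated trace and a detectable stripe with DRB, which makes the drug unsuitable as a negative control. Resembling an R-loop sensor in timing proves neither R-loop binding nor sensitivity to DRB.

1. Check the expression level behind the report you read. Alongside your clone, image transiently transfected cells at roughly two to four times its level, recording brightness before damage. Expect rapid, brief recruitment in these.

2. Treat separate dishes of the clone with vehicle, 50 μM DRB or the splicing inhibitor spliceostatin A at 100 nM. Allow about an hour, since day-long exposure can deplete repair proteins such as RAD51.

3. Start filming immediately after damage. From background-subtracted intensities, calculate R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. Values above one indicate recruitment and values below one indicate exclusion, once they exceed the variation in undamaged regions. Use GFP alone as your negative control.

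4. Read the conditions together. If extra protein and both drugs reveal stripes, limited availability is plausible. Photobleach undamaged nuclei to see whether the drugs speed recovery. If mobility rises while recruitment falls at comparable damage, transcription-dependent binding sites become more likely.

5. Test any other subunit on its own. SF3A3 also belongs to U2, yet it leaves tracks, and these inhibitors deepen its exclusion.

The availability explanation is inferred from expression and drug effects on this one protein in this cell type, so the bleaching is worth your time. Report drug-induced or overexpression stripes as such, because they do not establish that endogenous SNRPA1 normally accumulates.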